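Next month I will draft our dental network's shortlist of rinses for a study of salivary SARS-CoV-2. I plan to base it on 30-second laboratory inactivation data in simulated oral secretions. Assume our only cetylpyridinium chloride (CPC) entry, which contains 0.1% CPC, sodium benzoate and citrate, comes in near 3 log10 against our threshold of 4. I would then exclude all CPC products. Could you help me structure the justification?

A figure like that comes from exposing virus to everything in the bottle and counting what remains infectious. It therefore includes any interference between ingredients. Benzoate interferes with CPC in this assay, and a rinse containing it can score about 3 log10 even though CPC alone, at just 0.07%, scores above 5. Some finished CPC rinses also exceed 5, so excluding the class could cost you a strong candidate.

I would proceed as follows.

1. Attribute the low score to that particular formulation.
2. Before judging the active, have the laboratory test 0.1% CPC alone, then with benzoate and citrate added back separately at the product's levels. Require equal pH, soil load and contact time.
3. Screen other finished CPC rinses, starting with benzoate-free ones, since participants will use a finished product.

Justify your choices by laboratory performance, because benzoate's influence on salivary virus in patients remains an open question. Exclude the bottle that misses the threshold, and shortlist any CPC rinse that clears it.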